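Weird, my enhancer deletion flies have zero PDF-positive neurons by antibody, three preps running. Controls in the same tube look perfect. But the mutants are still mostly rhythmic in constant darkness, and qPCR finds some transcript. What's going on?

My bet is that the neurons are alive and making too little PDF for your stain to detect, but enough to sustain rhythms. Most Pdf nulls lose rhythmicity over several days in darkness. Perfect controls show only that you can detect normal PDF levels.

1. To test for low peptide, stain around ZT2 with more concentrated primary and image at higher gain, letting controls saturate. Optimize on mutant brains, with Pdf01 to judge background.
2. The transcript could come from spared cells, such as abdominal PDF neurons if you used whole flies. Repeat qPCR on dissected brains with a no-RT control.
3. Short recordings can make nulls look rhythmic. Run ten days or more alongside Pdf01, watching for damping and a short period.

The most telling cross is deletion over Pdf01, since weaker rhythms would support residual PDF. If staining stays blank, report "no PDF-positive neurons detected" and use PER or TIM at ZT23 to confirm the neurons survive.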